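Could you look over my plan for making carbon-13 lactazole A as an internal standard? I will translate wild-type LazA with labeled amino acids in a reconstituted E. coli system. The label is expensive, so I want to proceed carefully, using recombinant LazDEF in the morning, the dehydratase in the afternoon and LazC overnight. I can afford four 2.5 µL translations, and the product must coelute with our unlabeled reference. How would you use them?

I would give each translation all five enzymes at once. Your timetable lets the dehydratase convert all five free serines, including Ser4, which lactazole A retains. LazC would then turn your expensive peptide mainly into Dha4-lactazole. Moving LazC to the afternoon only trades that for Ser10-lactazole, which is one dehydration short. Simultaneous addition keeps these products below 1%.

1. Make a premix in 50 mM Tris, pH 8.0, with 5 mM ATP, 10 mM MgCl2 and 1 mM DTT. Include LazB, LazC and LazF at 2 µM each, LazD and LazE at 1 µM each, and the Streptomyces tRNA-Glu (10 µM) and glutamyl-tRNA synthetase (1 µM) that LazB requires.
2. Give each translation 12.5 µL, then allow about 16 hours at 25 °C.
3. Calculate your doubly charged target by adding half the label's mass increment to 701.20. Extract that trace and those 9.00 m/z units above and below it.

Rehearse with unlabeled precursor. When its retention time and fragments match your reference and the flanking traces are essentially empty, commit the label.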